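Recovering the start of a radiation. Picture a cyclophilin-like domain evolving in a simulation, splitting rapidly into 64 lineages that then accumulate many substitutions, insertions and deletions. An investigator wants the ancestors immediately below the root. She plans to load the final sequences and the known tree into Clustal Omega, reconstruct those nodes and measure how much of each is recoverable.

Her result would understate what is recoverable. In divergent, indel-rich, star-like simulations, the true guide tree makes near-root ancestors less accurate with Clustal Omega and PAGAN, even as it improves nearly every other node. Both programs should therefore be run without it for deep targets. PRANK benefits at all depths and should receive it. The most accurate deep ancestors come from MAFFT, in L-INS-i mode for one domain or E-INS-i mode for several. She should align her domain with L-INS-i and reconstruct from the unedited alignment on the known tree.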